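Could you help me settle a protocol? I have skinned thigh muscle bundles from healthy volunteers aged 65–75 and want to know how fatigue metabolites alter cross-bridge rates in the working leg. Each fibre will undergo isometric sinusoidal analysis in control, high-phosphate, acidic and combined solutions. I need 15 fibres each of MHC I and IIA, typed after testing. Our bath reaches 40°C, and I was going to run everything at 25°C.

Run both types at 37°C. Cooling can reverse your answer, because phosphate with acidosis can slow IIA kinetics at 25°C yet quicken them at body temperature. Although fast fibres are reputedly heat-sensitive, expect only about one in twenty to fail with this complete procedure.

1. Fix the ends with dye-marked glutaraldehyde, 1–2 mm apart, and attach fresh T-clips there.
2. Prepare solutions with 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Give one maximal activation at 15°C and 2.65 µm sarcomere length, then relax and readjust.
4. Warm over 1–2 minutes while relaxed, reset the force baseline and pre-activate in low EGTA.
5. Record plateau tensions in random solution order. Repeat without relaxing, oscillating by 0.05% of length at 3–200 Hz for about 40 seconds per solution.
6. Discard fibres that fit poorly or lose over 10% of tension across a sweep.

With 35% MHC I and a conservative 12% loss, test 15/(0.35 × 0.88), or 49 fibres. Experience with this procedure is narrow, so confirm that tension loss is similar across types and solutions.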